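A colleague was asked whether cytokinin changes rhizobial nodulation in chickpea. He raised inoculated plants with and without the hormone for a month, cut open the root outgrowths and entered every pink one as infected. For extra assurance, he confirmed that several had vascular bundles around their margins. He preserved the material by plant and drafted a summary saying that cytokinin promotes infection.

Neither observation supports that claim, because mature pseudonodules induced by cytokinin in chickpea can share both features while lacking rhizobia. He should return to the preserved outgrowths, including all those entered as infected, and stain central sections with 0.05% toluidine blue at pH 4.4. Only specimens with large, dark purple-filled central cells belong in the infected tally, and stained walls alone do not qualify. How often colour misleads is unmeasured, so he should check his scoring against hormone-only and rhizobia-only plants before rewriting the summary.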